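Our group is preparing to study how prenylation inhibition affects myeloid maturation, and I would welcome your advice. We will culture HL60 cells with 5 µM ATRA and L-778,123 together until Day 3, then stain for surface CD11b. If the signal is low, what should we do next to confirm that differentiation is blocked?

Most people would next check the respiratory burst and nuclear shape. Here their agreement misleads, because continuous L-778,123 suppresses both, along with surface CD11b, while granulocytic genes are strongly induced.

Instead, test ITGAM, ITGB2 and JAML by Day 3 RT-qPCR against untreated, drug-only and ATRA plus vehicle cultures. Also wash a sister culture free of both agents after 24 hours, pairing it with an ATRA-only pulse. It gains surface markers and a functional burst by Day 3, though its nuclei stay unlobulated. Make your call once you have both results.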